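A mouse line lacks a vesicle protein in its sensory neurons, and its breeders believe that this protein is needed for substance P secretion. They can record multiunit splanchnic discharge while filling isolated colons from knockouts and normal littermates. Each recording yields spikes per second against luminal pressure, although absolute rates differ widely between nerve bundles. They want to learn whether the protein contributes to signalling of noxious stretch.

As a working model, write the recorded rate as F = B + k(M + P). Here B is resting firing, k reflects how many fibres the electrode captures, M is directly evoked mechanical firing, and P is extra firing driven by substance P.

If the deletion removes a fraction e of P, evoked firing falls by the fraction e × P / (M + P). The stimulus therefore sets the largest effect that can be seen. During a conventional 0-80 mmHg ramp of about 100 seconds, P is undetectable, so even e = 1 predicts no visible difference. During sustained filling to high pressure, P / (M + P) approaches a third.

Removing k requires a second measurement from the same bundle with little P in it. A mild ramp should provide this. The procedure follows from these two needs.

1. Block contractions with 10 µM atropine and 10 µM nifedipine.
2. Begin at 1 mL/h, adjust in pilots so that 120 mmHg takes about 10 minutes, and lock the rate.
3. Deliver two 0-40 mmHg ramps and verify that they agree. Call the second one's peak increase R.
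4. Within each genotype, assign colons to vehicle or 10 µM aprepitant, and maintain treatment through a single 0-120 mmHg ramp.
5. Compute 100 × (F − B) / R, which cancels k, and compare the curves and their areas.

Aprepitant should lower the littermate curve. If it does not, P has not been demonstrated and similar genotypes prove nothing. If secretion requires the protein, knockouts should start lower and lose little more with aprepitant.

The argument assumes that M is unchanged, so compare compliance and separate brief ramps between genotypes. Measuring bath substance P, protected by 10 µM each of thiorphan and captopril, tests secretion directly.

This model rests on sparse pharmacological evidence at unphysiological pressures, and it does not separate the effects of time and pressure.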